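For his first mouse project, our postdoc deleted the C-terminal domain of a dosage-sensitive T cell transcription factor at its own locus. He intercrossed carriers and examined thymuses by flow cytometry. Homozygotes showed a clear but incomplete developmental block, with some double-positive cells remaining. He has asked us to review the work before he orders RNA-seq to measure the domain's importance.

Most people would sequence homozygotes against wild type, reasoning that both have two gene copies. Equal copies need not yield equal protein, however. A regulatory deletion can lift abundance two- to threefold, and his remaining double-positive cells might owe their existence to that surplus.

He should bring in a null allele before doing anything else and set up Δ/+ × +/− cages beside the intercross. He should then stain thymocytes intracellularly for a retained epitope, gate on the same stage, and convert geometric means to R = (mutant − null)/(wild type − null). Conditional deletion can provide null cells if necessary.

The genotype to sequence against +/+ is whichever of Δ/− and Δ/Δ has R closest to one. Expect Δ/− once homozygotes reach about twice normal. With a smaller rise, one copy may undershoot, so he should also compare Δ/− with +/−. A tighter block at lower protein, with +/− nearly unaffected, would indicate that homozygotes understate the defect.

Only one factor underpins this advice. If his homozygotes have normal protein, he can proceed with them.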